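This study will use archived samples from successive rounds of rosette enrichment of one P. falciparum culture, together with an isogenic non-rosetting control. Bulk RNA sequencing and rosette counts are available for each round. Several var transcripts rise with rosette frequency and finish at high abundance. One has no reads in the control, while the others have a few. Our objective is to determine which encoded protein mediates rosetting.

Such trajectories arise because enrichment recovers whole cells, including any variant displayed beside the adhesin. A passenger can therefore track rosetting, be absent from the control and stain almost every mature infected cell.

All abundant, enriched transcripts will consequently enter functional testing simultaneously. Control reads, correlation strength and domain type will not be exclusion criteria.

Each NTS-DBLα will have two primary outcomes. The first is erythrocyte binding by flow cytometry, at 100 µg/ml for one hour on ice, against its adjacent CIDR and known positive and negative domains. The second is rosette disruption by its IgG, at 0.1–100 µg/ml for one hour at 37°C, against irrelevant-variant IgG.

We will assign the adhesin when both outcomes agree with surface staining. Two negative outcomes will indicate a probable passenger, while binding without disruption will remain unresolved. If nothing binds, we will examine folding and other domains.

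Minimum staining overlap will be calculated from positive fractions as p + q − 1. Because evidence for co-display is sparse, claiming it will require cross-adsorption and two-color confirmation.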